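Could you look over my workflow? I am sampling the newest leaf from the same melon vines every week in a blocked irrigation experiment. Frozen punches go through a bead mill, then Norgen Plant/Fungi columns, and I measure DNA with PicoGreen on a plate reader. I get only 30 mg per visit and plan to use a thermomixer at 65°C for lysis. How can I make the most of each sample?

Your plate reader sees only the DNA that was both released and caught by the column. Hot CTAB may also extract polysaccharides that obstruct capture, though this is still a hypothesis. Set the thermomixer to 25°C and lyse for ten minutes, inverting two or three times. Young melon leaves should give around 50% more DNA, probably with better A260/A230. As only one laboratory's evidence supports this, first check both settings on equal portions of spare powders, then keep one setting all season. Don't carry the change over to grasses or SDS-based kits.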